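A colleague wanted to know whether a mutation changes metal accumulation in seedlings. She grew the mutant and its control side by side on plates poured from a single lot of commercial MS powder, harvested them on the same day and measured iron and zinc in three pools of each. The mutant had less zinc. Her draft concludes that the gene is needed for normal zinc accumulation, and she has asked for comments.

Repeat the comparison on MS made from individual salts, with citrate added as a separate treatment. Commercial powder can contain this chelator at around 50 µM, although the standard formula has none. Citrate can lower seedling iron and open a zinc gap between genotypes that otherwise look alike. Using one lot and shared plates does not cancel the effect, because each genotype can respond differently.

Divide each lab-made batch into portions with 0, 50 and 100 µM citrate, all at pH 5.7, and include the original powder as a fourth medium. Grow both genotypes on all four. At day 10, collect at least three pools of about 200 seedlings per combination. Calculate the mutant-to-control ratio for each metal on each medium, and test the genotype-by-citrate interaction.

If the ratio holds steady, citrate probably matters little here. If the deficit depends on citrate, the draft should describe a conditional phenotype and state the medium's source and citrate concentration. Evidence for this effect is limited, so her own plates must settle whether it applies.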